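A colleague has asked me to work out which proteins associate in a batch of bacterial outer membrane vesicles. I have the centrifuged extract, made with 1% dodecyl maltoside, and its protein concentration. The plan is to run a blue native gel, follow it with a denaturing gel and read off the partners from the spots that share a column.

If I load this as it stands, smearing could hide even plentiful complexes. Lipid may be responsible, and centrifugation leaves solubilised lipid in the sample. Before adding dye, I will therefore dilute the extract roughly tenfold with cold native buffer containing 0.5% dodecyl maltoside, then concentrate it to its former volume over a 100 kDa ultrafilter. That cutoff should hold complexes without much detergent buildup. Since the evidence is limited, I will run an equal amount of unwashed protein alongside and see whether washing tightens the spots.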